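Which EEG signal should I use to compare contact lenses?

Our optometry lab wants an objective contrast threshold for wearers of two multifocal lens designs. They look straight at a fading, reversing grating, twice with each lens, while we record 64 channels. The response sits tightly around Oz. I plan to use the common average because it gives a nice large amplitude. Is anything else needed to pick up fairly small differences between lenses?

A large amplitude helps only if the noise is not equally large. The common average does little about background EEG shared across the occiput, and that background hides the faint responses that determine your threshold.

Interpolate any bad electrodes, then use the mean of Oz, O1, O2, POz and Iz as your reference. Oz survives as a scaled difference from its neighbors, essentially a Laplacian. The lost signal can be more than repaid in canceled noise.

From each step's trial-averaged waveform, express the reversal-rate amplitude as a z-score against nearby frequency bins, omitting the immediate neighbors. For each wearer and lens, keep the one electrode with the best mean z in the high-contrast half. As contrast falls, the threshold is the final nonsignificant step that has z above 2.33 in at least three of the four steps before it.

Use your repeats to see whether this beats the common average, since the supporting evidence is slim. Do not assume a gain for spatial frequency sweeps, and test behaviorally before claiming that wearers see better.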